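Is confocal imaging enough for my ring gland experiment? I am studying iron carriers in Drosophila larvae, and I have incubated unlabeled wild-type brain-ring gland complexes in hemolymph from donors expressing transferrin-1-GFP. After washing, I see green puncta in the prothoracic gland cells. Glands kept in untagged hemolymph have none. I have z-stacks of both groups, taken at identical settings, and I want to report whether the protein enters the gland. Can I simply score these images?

Best answer: Yes, score them. Imaging becomes unreliable with ferritin, where a few tags accompany thousands of iron atoms and might also hinder receptor binding. A dark gland would then be inconclusive, and you would test for rescue of iron-starved glands.

Your carrier is transferrin, which has about one tag per iron atom, and you can already see it. Confirm in the stacks that the puncta lie inside cells, subtract the background from your untagged controls, and compare intensity per gland. Report the result as protein uptake, since brightness does not measure usable iron.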